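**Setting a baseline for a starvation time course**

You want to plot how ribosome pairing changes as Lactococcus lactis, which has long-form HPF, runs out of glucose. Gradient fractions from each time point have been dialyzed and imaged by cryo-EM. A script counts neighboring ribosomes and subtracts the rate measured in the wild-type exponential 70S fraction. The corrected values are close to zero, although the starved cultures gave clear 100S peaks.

**Likely cause:** The baseline may contain genuine dimers, so subtracting it erases signal. Long HPF has two ribosome-binding domains per dimer. A ribosome occupying just one travels in the 70S peak and probably gains a partner later.

**Remedy:**

1. Stop subtracting the wild-type 70S value.
2. Estimate chance proximity with ribosomes from a strain missing HPF or its C-terminal domain, handled identically and imaged at a similar particle density.
3. Rescore every sample, including the old baseline. Accept only pairs with a repeatable 30S–30S junction, allowing for rotation between partners.
4. Report 2D/(2D+M), where D counts dimers and M counts monomers, as a property of the grid. It cannot establish how much pairing occurred in the starving cells, so show the original gradient profiles separately.

**Confirmation:** Support for this behavior comes from a single protocol, and the step at which pairs form is unknown. Run the dialyzed 70S material through a second gradient and probe it for HPF by immunoblot. A fresh 100S peak would show that dimers were present before freezing.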